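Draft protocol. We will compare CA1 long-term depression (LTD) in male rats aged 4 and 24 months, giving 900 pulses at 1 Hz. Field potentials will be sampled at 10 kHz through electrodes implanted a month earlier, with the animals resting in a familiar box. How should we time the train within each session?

Comments. Testing old and young on one timetable can make lateness look like inability, provided that some process is still unfinished at testing. Tobacco relatives given genes for a bioplastic can look unproductive at an early harvest, probably because polymer builds slowly.

In slices, LTD emerges over hours after dissection, later in aged tissue, so capacity is compared at 5–7 hours, once both ages have plateaued. That delay starts with slicing. Your recordings come from intact animals, so the ordinary procedure applies.

1. Let each rat settle, and test both ages at the same time of day.
2. Deliver the train once the baseline is stable.
3. Compare response slopes 30–40 minutes afterwards with baseline.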